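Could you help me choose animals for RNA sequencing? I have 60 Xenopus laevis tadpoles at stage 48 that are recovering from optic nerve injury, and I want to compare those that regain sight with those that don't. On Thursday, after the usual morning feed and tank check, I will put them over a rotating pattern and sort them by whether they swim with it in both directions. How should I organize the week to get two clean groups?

Finish their last meal on Wednesday, 24 hours before sorting, move them into clean medium, and cancel Thursday's morning feed. Treat uninjured controls identically. Satiated tadpoles often stay still, and a still animal has no direction to score, so your present schedule could fill the "no recovery" sequencing group with animals that see. Record any that remain motionless as unscored, and feed as soon as sorting ends. The 24 hours comes from practical experience, so first confirm on a few spare animals that most swim and stay healthy.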